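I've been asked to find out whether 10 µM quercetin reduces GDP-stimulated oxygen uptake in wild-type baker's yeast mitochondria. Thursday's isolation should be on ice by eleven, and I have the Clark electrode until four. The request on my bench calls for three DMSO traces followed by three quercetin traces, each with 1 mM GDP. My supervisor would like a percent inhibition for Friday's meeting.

The trouble with that schedule is that control number one is also the preparation's first GDP trace. That run can reach about 2.3 times baseline, while later aliquots reach only about 1.25 times and stay there for hours. If I call a later increment one unit, the first is about five. My controls would average (5 + 1 + 1)/3, and quercetin would appear to inhibit by nearly 60% even if it did nothing. Shuffling the six runs would only change which group gets the five.

So Thursday needs a different schedule.

1. I'll work with 10 mM phosphate and 2 mM magnesium, adding 2 mM ATP and then 5 mM succinate for a stable baseline. Phosphorylation inhibitors stay out.
2. At eleven I'll record an untreated GDP trace. I'm deciding now that it gets its own line in the report. Every run gets a time since isolation.
3. About twenty minutes later I'll start DMSO traces, subtracting each one's baseline from its rate after GDP. I'll continue until two consecutive increments match within our electrode's usual repeatability.
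4. Then I'll run blocks of DMSO, quercetin, quercetin, DMSO. The increment may be only about 50 nmol O/min/mg, so its scatter will tell me how many blocks I need.
5. One more DMSO trace will show whether the plateau lasted.

From the blocks alone, percent inhibition is 100 × (1 − mean quercetin increment/mean DMSO increment).

A small second response is no reason to discard the preparation. I can follow GDP with 1 mM ADP and look for roughly double the baseline rate. Oligomycin should eliminate GDP stimulation, but I'll save that check for the very end because residue in the chamber could imitate the drop.

These expectations rest on one strain in one laboratory, so my own DMSO traces will decide when the comparison starts.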